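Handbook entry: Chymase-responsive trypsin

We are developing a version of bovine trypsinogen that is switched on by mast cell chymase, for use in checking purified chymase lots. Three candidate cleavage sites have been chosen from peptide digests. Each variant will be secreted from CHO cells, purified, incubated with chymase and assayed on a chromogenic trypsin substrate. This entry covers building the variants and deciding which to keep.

1. Assemble signal peptide, the entire native propeptide, the chymase site and mature trypsin, in that order. This choice matters most. Swapping out the acidic, enterokinase-cleavable propeptide looks tidier, but it can reduce expression and leave severalfold less activity after activation, making a good site look poor.

2. Position the cut to expose the exact mature N-terminus. Trypsin needs that end to become active, and the same cut removes everything upstream.

3. Put the purification tag at the C-terminus, where trypsin tolerates it.

4. Compare all sites in this scaffold, recording yield and activity per milligram separately. If both are low, suspect the scaffold, because equal masses of protein can hold unequal amounts of activatable zymogen. Before rejecting a site tested without the propeptide, restore it and run both versions together.

5. Follow activation with and without chymase for at least a day, and choose a time on the plateau. An early reading can understate activity. Do not assume a weak signal means self-digestion, since activated trypsin in 1 mM calcium can last for weeks.

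6. Fit substrate curves and divide activated Vmax by untreated Vmax. This gives the signal window, which can be around a hundredfold for trypsin. Km should change little.

7. Confirm propeptide loss by immunoblot, then sequence the N-terminus, because a blot cannot locate the cut precisely.

8. Test other proteases and inhibitors your samples may contain. Inserted residues do not guarantee inactivity after an upstream cut. Enterokinase can still activate this design, so samples containing it are unsuitable.

Support for this layout is narrow and does not include chymase sites or establish a mechanism. Measure the benefit by making one variant with and without the propeptide.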